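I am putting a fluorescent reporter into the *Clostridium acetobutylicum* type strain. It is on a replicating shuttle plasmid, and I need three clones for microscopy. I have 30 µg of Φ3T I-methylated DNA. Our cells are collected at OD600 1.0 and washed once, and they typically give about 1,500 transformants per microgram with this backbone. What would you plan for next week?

Most people would use the classic preparation you already have, and that is the right choice. Cells collected near OD600 1 become limiting when you need a large library or rare integrants from a non-replicating vector. Those jobs can justify a fivefold larger culture taken at OD600 0.2–0.25 and washed twice, although the benefit differs between labs and needs a local check. You want three clones of a plasmid that replicates, and 10 µg at your usual efficiency should supply roughly 15,000.

Grow the cells anaerobically to your normal density, wash once in cold buffer and pulse with 10 µg at your established settings. Include a sample without DNA to check the selection. Let the cells recover for one to three hours at 37°C, then plate several dilutions so that colonies are well separated. Restreak about six, confirm the plasmid and keep three. If the plates are unexpectedly empty, check methylation and run the empty backbone alongside your second attempt.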